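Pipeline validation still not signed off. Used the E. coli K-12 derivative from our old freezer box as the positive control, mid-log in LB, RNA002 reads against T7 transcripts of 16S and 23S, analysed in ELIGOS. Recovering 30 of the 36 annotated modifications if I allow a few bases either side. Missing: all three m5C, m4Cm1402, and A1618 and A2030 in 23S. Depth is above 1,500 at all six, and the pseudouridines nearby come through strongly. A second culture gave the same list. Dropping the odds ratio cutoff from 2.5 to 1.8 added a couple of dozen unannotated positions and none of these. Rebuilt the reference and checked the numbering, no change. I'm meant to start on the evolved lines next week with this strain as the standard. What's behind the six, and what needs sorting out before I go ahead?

Five are expected blind spots, but A2030 needs explaining. The three m5C sites, m4Cm1402 and m6A1618 cause too few RNA002 errors for ELIGOS, so more depth is unlikely to help. A2030 is also m6A but is normally called, so your strain may have reduced RlmJ methylation. Detectability can differ between labs, so check by running an independent wild-type K-12 identically.

Compare error rates within five bases of A2030. Matching the T7 transcript supports loss, an intermediate rate suggests partial methylation, and a wild-type rate suggests a threshold artefact. If the wild type also lacks the call, the site is undetermined. Meanwhile, sequence rlmJ and its promoter, and confirm any loss by SELECT or oligonucleotide mass spectrometry.

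Put the cutoff back to 2.5, fix your matching window, and list the five as not assessable. Check how many of the 30 have their own peak, since a strong pseudouridine can earn credit for a modified neighbour. Record the number of unannotated calls too, and compare your two cultures directly to estimate background noise.

For the evolved lines, use their actual ancestor as the comparator, harvested at the same OD with the same chemistry and basecaller. If that is this freezer strain, sequence its genome if nobody has. Check the lines for rRNA mutations as well, because ELIGOS can mistake them for modification changes. Make sure you have enough RNA002 supplies, as it has been discontinued and switching means revalidating.

If the five matter biologically, try Nanocompore on your existing raw signal, or use bisulfite sequencing for m5C and mass spectrometry for the others. Settle A2030 before signing off, and switch to the verified wild type as your positive control if this strain is defective.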